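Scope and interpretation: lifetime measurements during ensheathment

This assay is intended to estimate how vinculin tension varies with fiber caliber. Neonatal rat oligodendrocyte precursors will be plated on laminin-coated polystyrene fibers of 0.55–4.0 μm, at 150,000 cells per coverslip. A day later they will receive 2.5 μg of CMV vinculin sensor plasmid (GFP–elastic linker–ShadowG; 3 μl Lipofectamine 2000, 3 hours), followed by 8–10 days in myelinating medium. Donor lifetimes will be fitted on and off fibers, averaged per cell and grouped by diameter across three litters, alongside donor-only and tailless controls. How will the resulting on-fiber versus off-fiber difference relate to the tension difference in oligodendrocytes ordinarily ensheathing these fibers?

The control-corrected lifetime difference should be a fair relative measure of the vinculin tension difference in ordinarily ensheathing cells, giving its direction and its trend with caliber. A longer lifetime on fibers means a higher average load per vinculin molecule there. It does not give the total force exerted by the sheath.

Tension extends the linker, separates GFP from ShadowG and reduces energy transfer, which lengthens the donor lifetime. The tailless construct cannot bear load through actin and sets the unloaded baseline. The donor-only construct reveals lifetime shifts unrelated to transfer, including any from the high refractive index of nearby polystyrene. Both should be compared with the sensor at matching locations and diameters.

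CMV-driven expression adds vinculin, which could in principle affect differentiation or process outgrowth. However, each cell supplies both its on-fiber and off-fiber values, so expression level and maturity are shared within the comparison, and all diameter groups receive the same transfection. A modest delay in outgrowth would mainly reduce the number of ensheathing cells available. To reverse the difference or create a caliber trend, the sensor would have to alter loading selectively at particular contacts in cells that still wrap fibers. There is little reason to expect that from a construct that retains vinculin's talin- and actin-binding domains.

Results will therefore be reported as paired, corrected lifetime differences for ensheathing cells in each diameter class, with litter as the biological replicate.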